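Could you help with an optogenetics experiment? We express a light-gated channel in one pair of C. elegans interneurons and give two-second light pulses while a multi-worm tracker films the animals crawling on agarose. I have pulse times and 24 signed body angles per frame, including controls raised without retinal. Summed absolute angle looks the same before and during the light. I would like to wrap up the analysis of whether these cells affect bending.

Split the bending first. Undulation and turning tend to change in opposite directions, so your sum could hide a response.

Run principal component analysis on pooled wild-type postures that include travel and turns. Reconstruct every frame from the first two components to get undulation, and subtract that from the measured angles to get turning. Sum absolute angles within each part. Using only forward crawling, average both amplitudes around light onset, and compare with your controls across animals. Opposite responses indicate a shift in the kind of bending, although both may prove flat.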